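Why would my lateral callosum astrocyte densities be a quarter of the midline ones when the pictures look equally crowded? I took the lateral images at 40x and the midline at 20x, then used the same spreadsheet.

Your spreadsheet is almost certainly dividing the 40x counts by the 20x field area. With the same camera or scan settings, a 40x image is half as wide and half as tall, so it covers a quarter of the tissue. That would produce exactly the difference you're seeing.

To check, open one original image from each set in Fiji and read the dimensions in microns under Image > Show Info. If the 40x field is half the width and the spreadsheet uses one area for both, multiply the lateral densities by four. You don't need to recount. If the sheet converts from pixels, correct the microns per pixel instead, and if the metadata are missing, calibrate each objective with a stage micrometer.

Should the areas turn out to be right, check whether the lateral stacks cover less depth, or whether you divided by the whole frame when the callosum filled only part of it. Compare the pictures at the same scale too, since cells look larger at 40x and can make a field seem just as full.

For future counts, outline the callosum and give each image its own measured area in the spreadsheet. It's also worth counting one patch at both magnifications, because 40x can separate touching cells. If the densities disagree, use one objective for both regions.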